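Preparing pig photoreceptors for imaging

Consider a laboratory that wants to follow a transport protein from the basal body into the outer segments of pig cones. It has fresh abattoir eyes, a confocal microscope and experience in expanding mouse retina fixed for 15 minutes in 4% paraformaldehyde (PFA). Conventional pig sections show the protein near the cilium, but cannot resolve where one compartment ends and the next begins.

Fixation time should be settled first, because it does not transfer reliably between species. In dogs, the brief mouse treatment leaves expanded outer segments torn and distorted, probably through poor stabilization of their stacked membranes. About a day of fixation protects them better without noticeably limiting expansion. Support for this is modest and canine, so pig tissue needs its own comparison.

1. Fix one eyecup of a pair for the customary 15 minutes. Give its partner 4% PFA for 3 hours, followed by 2% PFA for 24 hours.
2. Anchor and gel matched punches identically. Denature both in SDS buffer at 95°C for 90 minutes, then expand.
3. Judge rhodopsin and cone arrestin staining against unexpanded tissue. This is the deciding check, since cilia labeled for tubulin can look sound amid severe damage.
4. Calculate expansion as final gel diameter over starting diameter, aiming for about four.
5. Verify that centrin is inside the axoneme, CEP290 is outside, and the transport protein remains detectable.

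Adopt the schedule that retains outer segment shape with usable signal.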